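At a glance, I would have said that a drug which fails to reduce marble burying in nursing mice is ineffective. But the test expects the busy digging of other mice. Mothers with their pups bury almost nothing, so no drug has room to lower the score.

Fossil prawns invite a similar slip. In thick-shelled lobsters, intact inner shell layers are taken to mark a carcass. Thin-shelled prawns can leave those layers in their moults, possibly because they resorb less, so cast shells get counted as deaths. Both methods treat one group's habits as everyone's.

Now for my own job.

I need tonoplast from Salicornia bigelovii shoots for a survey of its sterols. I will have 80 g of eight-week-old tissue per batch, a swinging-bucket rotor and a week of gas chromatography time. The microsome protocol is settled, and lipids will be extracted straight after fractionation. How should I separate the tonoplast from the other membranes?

Any recipe I take off the shelf will contain a cutoff chosen in other species, and so will assume that mine resembles them. The customary 22% sucrose step is my lobster rule, identifying tonoplast by a lightness it has elsewhere. As with the mothers, I need a baseline from the actual subject.

Neither animal tells me the direction of error. That is a fact about these shoots, whose tonoplast bands at an estimated 1.11–1.13 g/mL, about 26–31% sucrose. Most would sink through the step, and I would report the sterols of whatever stayed behind.

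Since tonoplast isn't always the lightest membrane, I will find it first. I'll spin microsomes on a continuous 20–45% (w/w) sucrose gradient at 100,000 × g for 14 hours at 4°C, collect twelve fractions and read each by refractometry. I'll blot for V-ATPase, and for plasma membrane and thylakoid markers to see the overlap. For the sterol batches, I'll pour steps just lighter and just denser than the tonoplast peak and collect between them.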